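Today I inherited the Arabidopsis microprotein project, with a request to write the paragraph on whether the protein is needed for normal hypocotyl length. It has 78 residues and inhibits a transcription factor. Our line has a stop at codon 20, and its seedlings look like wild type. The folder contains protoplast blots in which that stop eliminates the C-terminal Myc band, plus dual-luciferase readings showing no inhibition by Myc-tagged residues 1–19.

The blank lane comes about because ribosomes stop long before they reach Myc. I would get it whether the first nineteen residues were useless or working perfectly. The luciferase readings come from those residues plus a ten-residue tag, a molecule about half again as long as the one our plants make. If the tag blocks binding or sends the peptide to the wrong place, I could see everything in this folder while the seedlings retain full inhibition.

So what I need most is the bare allele next to one that makes nothing.

First, I'll go through the reading frame and write down every possible product, including any from internal methionines.

Second, I'll build a comparator with all in-frame starts removed, since losing just the first could allow a shorter protein. I'll leave the rest of the transcript alone to limit RNA effects.

Third, I'll transfect one batch of protoplasts with wild type, the untagged codon 20 allele, the comparator or empty vector, and repeat with independent batches.

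Fourth, I'll normalize firefly to Renilla and work out (null − mutant)/(null − wild type). If it is near zero, the allele has probably lost this function. If it is near one or higher, it still inhibits.

Fifth, I'll run the Myc fragment against its untagged twin and believe it only if they agree. Moving Myc to the N terminus would just give me another fusion to validate.

Sixth, I need null plants, probably from a coding deletion that spares any overlapping gene. If their hypocotyls are normal, the protein is dispensable in our growth conditions. If they alone are abnormal, I'll try rescue with the untagged nineteen residues.

The evidence that short remnants behave this way is slim, and I can't put odds on ours doing so. For now, my paragraph will read: "A stop at codon 20 did not detectably alter hypocotyl length under these conditions. The residual peptide may be functional, so we cannot yet say whether the protein is required."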